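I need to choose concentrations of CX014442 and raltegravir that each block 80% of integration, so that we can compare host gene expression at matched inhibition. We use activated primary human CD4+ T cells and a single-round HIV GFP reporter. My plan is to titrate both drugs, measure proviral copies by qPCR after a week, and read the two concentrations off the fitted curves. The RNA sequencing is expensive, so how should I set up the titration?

Choose the concentrations from a day 3 harvest, and use day 7 as a comparison. In these cells, untreated copies drop sharply between those days. With CX014442 they drop below its IC50 but stay stable above it. With raltegravir they drop at most doses but stay fairly stable at a high one. A late curve therefore mixes inhibition with retention, and two doses that match on day 7 need not match on day 3.

1. Set up replicate cultures for vehicle and every concentration of both drugs, with enough cells for two harvests.
2. Collect DNA on days 3 and 7, and run nested Alu-LTR qPCR normalized to the single-copy gene CCR5.
3. Include uninfected cells and reactions lacking Alu primers. Use them to subtract background, including signal from unintegrated DNA.
4. For each day, calculate inhibition as 1 − (treated copies ÷ vehicle copies), and fit a curve for each drug.
5. Calculate retention as day 7 copies ÷ day 3 copies for vehicle and every dose, including the highest.

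Retention tells you how far waiting shifts the answer. The treated-to-vehicle fraction on day 7 equals the day 3 fraction multiplied by treated retention over vehicle retention. Whenever treated cultures retain more, the late curve understates the early inhibition and steers you toward too much drug.

If retention is similar throughout and signals exceed background, either curve will do. Values near background cannot settle this. If retention varies with dose, timing matters, although the ratio does not tell you why. Outgrowth of reporter-expressing cells is a likely explanation, but it remains unconfirmed.

Day 3 is a practical estimate whose accuracy has not been tested against day 7. Report both sets of curves, and take the two concentrations giving 80% inhibition on day 3 into your sequencing experiment.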